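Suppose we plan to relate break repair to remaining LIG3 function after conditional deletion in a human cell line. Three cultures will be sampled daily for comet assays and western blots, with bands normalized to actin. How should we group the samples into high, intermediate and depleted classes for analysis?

These classes would rest on what is visible, which can stay unchanged after a stricter requirement fails. Plant chromosomes, for example, can look repaired in the first meiotic division and fragment in the second.

Here, strong bands could put inactive samples in the high class, crediting LIG3 with repair done without it. In chicken DT40 cells, ligation can collapse by days 2 to 3 while the band remains. The cause is unknown and laboratories disagree, so test for it in the human line.

Define depletion by activity. Measure each whole-cell extract's joining of linear plasmid against diluted control extract. In DT40 this largely reads LIG3, although LIG1 and LIG4 support repair in cells; establish the same with ligase-deficient human extracts. Then group by residual joining, excluding days when apoptosis has risen.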